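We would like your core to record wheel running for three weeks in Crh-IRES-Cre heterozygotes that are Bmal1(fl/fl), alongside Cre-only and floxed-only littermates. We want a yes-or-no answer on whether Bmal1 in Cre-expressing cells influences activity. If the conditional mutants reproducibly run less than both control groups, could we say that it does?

Your design may alter only some of its target cells, and the remainder can soften a difference. Heart researchers meet this when an activation reporter, probably lagging, leaves activated fibroblasts in their negative sample. Likewise, one copy of your driver can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythms intact, presumably through incomplete recombination. Labs report mixed results, so anyone claiming no effect should check by staining, and may need two copies with homozygous Cre-only controls.

You, however, are asking about a positive result. Cells that keep Bmal1 could shrink the difference, but some deletion must have occurred to produce it, since your controls cover each allele alone. You could therefore answer yes, for Cre-expressing cells as a whole. Send the heterozygous cohort as planned, and we will use our standard protocol.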